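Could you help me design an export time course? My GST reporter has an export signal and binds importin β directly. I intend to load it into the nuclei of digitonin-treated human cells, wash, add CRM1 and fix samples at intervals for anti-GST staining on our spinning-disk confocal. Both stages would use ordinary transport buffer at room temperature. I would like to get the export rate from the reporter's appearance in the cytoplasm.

Reporter that adheres to cytoplasmic remnants during loading can outlast the wash and pass for exported protein. Suppress this with 0.01% Triton X-100 at both stages, pipetted from an intermediate dilution.

1. Load for 60 minutes with 1 µM each of reporter, importin β1 and NTF2, plus 2 µM Ran, energy and Triton.
2. Wash, then add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and Triton. Fix at your chosen intervals.
3. Measure loss from the nucleus, dividing nuclear reporter intensity by DNA intensity in at least 30 cells per sample.

The benefit has not been quantified, so first compare this mix with unblocked buffer and 1% BSA at identical settings. Expect BSA to leave slightly more background, and don't count on 0.1% working.

Keep the detergent unless the controls reveal leakage. After both incubations, PARP antibody applied without further permeabilization should be excluded, although it should enter nuclei exposed to 0.25% Triton. Also confirm that nuclei exclude a reporter-sized dextran and retain reporter without export factors. If they leak, lower the Triton or use 1% BSA.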